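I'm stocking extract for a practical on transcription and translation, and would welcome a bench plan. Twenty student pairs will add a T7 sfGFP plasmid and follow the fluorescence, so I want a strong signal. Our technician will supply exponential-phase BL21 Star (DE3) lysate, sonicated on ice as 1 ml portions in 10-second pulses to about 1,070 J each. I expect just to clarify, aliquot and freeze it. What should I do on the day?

Set aside an extra hour and a half for a run-off step. Protocols for this strain usually leave it out when expression is driven by T7, but your lysate will have had about double the routine sonication energy. Extract that has been over-sonicated like this yields more protein after run-off, odd as it seems to warm it further. Freezing it directly would give your students a dimmer result.

1. Set an incubator to 37°C and chill the centrifuge to 4°C before the lysate arrives.
2. Clarify the lysate as you normally would, and pool the supernatants so that every pair gets the same material.
3. Freeze a small sample now as an untreated reference.
4. Incubate the remainder at 37°C for 1 hour. This step and the next make up the run-off.
5. Spin at 12,000 RCF for 10 minutes at 4°C. Nobody is sure how much of the benefit comes from the incubation and how much from this spin, so do both.
6. Transfer the supernatant to a cold tube, divide it into single-use aliquots, and freeze them.
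7. Before the class, run treated and reference extract with the students' plasmid and a no-DNA control. Use their reaction time and their reader, so that you know whether the signal is bright enough for the session.

The treatment improves an over-sonicated batch, but I can't promise that it will match one made more gently. It is therefore worth asking the technician to stop at about 540 J per 1 ml portion. At that setting, BL21 Star extract generally gives high yields with no run-off, and you could go straight from clarifying to freezing.

Check the recorded energy when the tubes arrive. If it is about 540 J, keep your original plan, and if it is about 1,070 J, follow all seven steps.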